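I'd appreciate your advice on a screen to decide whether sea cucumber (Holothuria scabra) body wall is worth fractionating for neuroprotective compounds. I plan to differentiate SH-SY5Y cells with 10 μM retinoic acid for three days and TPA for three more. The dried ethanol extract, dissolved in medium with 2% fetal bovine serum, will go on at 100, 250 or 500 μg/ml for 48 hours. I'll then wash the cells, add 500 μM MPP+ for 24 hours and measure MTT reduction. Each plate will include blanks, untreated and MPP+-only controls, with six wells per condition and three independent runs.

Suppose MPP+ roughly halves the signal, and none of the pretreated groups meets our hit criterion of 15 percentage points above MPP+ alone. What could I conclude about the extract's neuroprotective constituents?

You could conclude very little about its constituents, and you should not reject fractionation on that result. The extract is likely to damage the cells at these doses, masking any protection.

Holothuria body wall contains saponins that dissolve in ethanol and disrupt cholesterol-containing membranes, often at roughly low micrograms per millilitre. Even if they made up only 1% of your extract, you would be applying 1–5 μg/ml for 48 hours, with little serum to bind them. Washing cannot restore cells already lost, and MTT reports the combined effect of that loss, MPP+ injury and any rescue. None of your controls separates these, and even your lowest dose may be toxic.

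First test the extract alone on the same schedule, from roughly 0.1 to 500 μg/ml, checking MTT alongside morphology or LDH release. Then repeat the screen at doses that leave at least 90% viability, with extract-only wells on every plate. If only very low doses are tolerated, separate out the saponins and screen the resulting fractions individually.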